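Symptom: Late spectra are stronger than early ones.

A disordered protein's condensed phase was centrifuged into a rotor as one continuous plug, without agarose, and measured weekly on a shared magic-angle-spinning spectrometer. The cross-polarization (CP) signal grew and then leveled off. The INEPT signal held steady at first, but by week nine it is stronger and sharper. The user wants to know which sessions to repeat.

Keep those sessions, and fit INEPT and CP with separate curves, allowing INEPT to climb after CP flattens. The remaining liquid protein is probably tumbling faster, so more magnetization survives transfer even though the solid persists. A plug can do this just as droplets can, though it may show little early dip, a smaller rise, and slower CP growth.

First, compare integrals, treating changes of around 10% as session scatter. Look for newly resolved J multiplets.

Next, measure the proton and carbon transverse relaxation times, T2H and T2C. Divide each area by exp(−tH/T2H − tC/T2C), using your total transfer delays tH and tC. If the gain disappears, relaxation explains it. If early values are missing, pack a fresh plug and follow it immediately, since solid can appear within hours.

Finally, run supernatants from equally aged samples on a gel. Fragments suggest proteolysis, and a growing intact band suggests dissolution. Confirm that the condensed phase remains.

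Not every laboratory sees this behavior, so complete these checks before accepting the diagnosis.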